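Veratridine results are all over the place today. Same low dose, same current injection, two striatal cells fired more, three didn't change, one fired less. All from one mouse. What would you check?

I'd first check whether the cells differ in identity or starting state. Medium spiny neurons rest near -80 to -90 mV and fire late, while interneurons behave very differently, so one fixed current tests each at a different point on its input-output curve. Sort today's six by resting potential, input resistance and baseline firing.

Next, look at the cell that fired less. Veratridine keeps sodium channels open, so a plateau with shrinking spikes suggests depolarization block, meaning a strong effect. In the unchanged cells, look for a slow afterdepolarization or a lower spike threshold, which can appear before spike counts move.

Exposure is the other likely cause. Veratridine is use dependent and washes out poorly, so plot the effect against recording order, time in drug and spikes fired during wash-in. Also exclude cells whose access resistance changed by more than about 20%.

Next time, use one cell per fresh slice, a common starting potential and steps from zero to twice rheobase. Record five minutes of baseline, then wash in for ten with an identical spike train every 30 seconds, interleaving vehicle runs. If counts still scatter, measure the afterdepolarization area after a fixed number of spikes, and raise the dose threefold if that is flat. Long steps can miss a sodium channel activator, so another fallback is to set a synaptic stimulus to about 50% spike probability and hold it fixed through wash-in. That may not carry over to veratridine in striatum, so pilot it against vehicle. I'd want three or four mice before reading much into the split.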